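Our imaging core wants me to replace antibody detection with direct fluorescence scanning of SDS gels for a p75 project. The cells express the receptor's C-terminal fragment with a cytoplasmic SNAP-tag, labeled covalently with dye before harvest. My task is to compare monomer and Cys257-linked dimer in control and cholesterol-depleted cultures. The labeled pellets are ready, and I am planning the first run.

Changing the detector leaves the fragment's behavior in SDS to deal with. If I skip reductant, probable aggregation could leave a fluorescent smear and a misleadingly weak monomer. I'll therefore make the loading buffer 1% in β-mercaptoethanol, which should resolve the material yet preserve the transmembrane disulfide. Our regular 5% mix could cost me the dimer.

Support for this amount is limited, and my construct is tagged, so a spaced trial at 0%, 1% and 5% comes first. Once both bands are clear, both cultures get the same buffer, heat and waiting time.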